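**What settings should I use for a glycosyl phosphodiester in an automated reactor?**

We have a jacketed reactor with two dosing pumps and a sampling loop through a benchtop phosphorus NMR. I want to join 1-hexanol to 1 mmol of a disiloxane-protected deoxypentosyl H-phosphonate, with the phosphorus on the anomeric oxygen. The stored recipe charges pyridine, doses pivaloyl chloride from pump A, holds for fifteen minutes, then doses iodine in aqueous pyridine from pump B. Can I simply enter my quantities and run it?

Change the solvent first: both the vessel and pump B need 2,6-lutidine. Activation turns your anomeric phosphorus group into a good leaving group, and bulk pyridine can take its place, consuming much of the sugar as an N-glycosyl pyridinium salt. Accurate dosing does nothing to remove that nucleophile. In lutidine, the methyl groups beside nitrogen impede the attack.

Flush the old solvent from every line, dry the system, and proceed as follows.

1. Strip toluene from your salt and hold it under vacuum overnight.
2. Charge it with 10–24 mL of dry lutidine and 4–5 mmol of hexanol. Mix for ten minutes.
3. Have pump A deliver 4.5 mmol of pivaloyl chloride dropwise at room temperature.
4. Set a provisional hold of 22 hours and collect ³¹P spectra periodically. End the hold when coupling is complete, as extra time opens the disiloxane ring.
5. Bring the contents to 0 °C. Have pump B deliver 1.5 mmol of iodine in 10 mL of 50:1 lutidine/water, then stir for one hour.
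6. Add thiosulfate in triethylammonium bicarbonate buffer, drain, and extract with chloroform.
7. Purify on silica, eluting with 0–10% methanol in chloroform plus 1% triethylamine. Repeat if necessary, then wash with the same buffer to obtain the triethylammonium salt.

Check the isolated material in CDCl₃. Your diester should resonate close to −2 ppm, with a 6–7.5 Hz coupling between phosphorus and the anomeric proton. Pivaloyl phosphonate appears around −5 ppm and pivaloyl phosphate around −9 ppm. Any ring-opened diester is still useful if you will desilylate next.

Something like 0.4 mmol is a reasonable expectation. The evidence covers only one protected azidoarabinose, however, and the advantage over pyridine has no measured size, so try a tenth of your material in a flask first.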